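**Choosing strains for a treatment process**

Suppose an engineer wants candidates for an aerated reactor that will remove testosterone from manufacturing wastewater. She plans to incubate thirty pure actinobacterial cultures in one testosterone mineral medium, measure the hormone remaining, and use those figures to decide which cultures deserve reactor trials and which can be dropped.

Give apparently inactive cultures other forms of delivery before dropping them. Actinobacteria occasionally need a carrier to metabolize testosterone, so one medium can eliminate useful candidates. The effect is established, although its mechanism is not.

Cover no carrier, methyl-β-cyclodextrin (initially 0.5–1.5%) and tyloxapol (initially 0.05–0.5%) at tolerated doses. Then repeat persistent failures in all three with additional organic substrate. Judge duplicate whole-culture extracts against corresponding sterile and hormone-free controls.

Performance in a mixed reactor community needs its own test. Advance strains showing reproducible removal, and record any additives each requires.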